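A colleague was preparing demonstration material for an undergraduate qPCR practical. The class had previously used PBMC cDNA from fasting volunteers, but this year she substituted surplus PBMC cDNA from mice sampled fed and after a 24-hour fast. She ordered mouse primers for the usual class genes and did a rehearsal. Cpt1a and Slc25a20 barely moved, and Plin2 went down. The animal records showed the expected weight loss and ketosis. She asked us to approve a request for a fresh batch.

Review: Keep this batch and change the genes on the worksheet. The rehearsal gave the pattern expected of mouse PBMCs after a day without food. The three class genes are PPARα targets whose induction in human PBMCs does not carry over to these mice, so fresh material would probably behave the same way. The reason is unknown, though the two species may be at different stages of fasting.

The mouse exercise should demonstrate repression of SREBP-1-controlled lipid synthesis, which follows the decline in insulin. Have students measure Srebf1, Insig1 and Scd1, normalize each Ct by subtracting the reference mean, and subtract the fed value from the fasted value. This gives ΔΔCt. When the class pools its results, 2^(−ΔΔCt) should come out under one for all three genes.

Rehearse the new version before printing it, because the evidence is slim and laboratories do not all agree. Make sure the fed samples amplify early enough for a decrease to be measurable. If nothing falls, look into baseline feeding, detection limits and the mix of cells.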